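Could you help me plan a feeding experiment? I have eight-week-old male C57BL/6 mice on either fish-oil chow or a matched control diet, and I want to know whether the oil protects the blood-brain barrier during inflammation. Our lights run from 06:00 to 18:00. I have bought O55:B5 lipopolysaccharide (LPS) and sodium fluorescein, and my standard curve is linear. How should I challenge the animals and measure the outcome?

To detect protection, you need control-diet mice that reliably leak and survive, so give a modest dose on two successive evenings. Adjusting a single injection may never get you there, since 3 mg/kg tends to do little and 5 mg/kg can kill. Deaths would also leave you comparing only the hardiest mice on each diet.

Prepare one lot of LPS at 0.5 mg/mL in PBS, and thaw no aliquot more than twice. Keep your present light cycle.

On Monday at 19:00, weigh the mice and inject 2 mg/kg intraperitoneally under red light. Include vehicle controls for each diet. On Tuesday at 19:00, give the same amount, based on Monday's weights. Follow weight and humane endpoints throughout.

On Wednesday at 19:00, give 100 µL of 100 mg/mL sodium fluorescein subcutaneously. Wait 45 minutes, anesthetize, collect serum, and perfuse with cold heparinized PBS. Dissect, weigh and homogenize the brain regions.

Mix the tissue supernatants and 1:200 diluted serum separately with equal volumes of 2% trichloroacetic acid. Refrigerate overnight, centrifuge, dilute 1:1 in borate buffer, and read against your standards. After correcting for dilutions, divide fluorescein per gram of tissue by fluorescein per microliter of serum to get uptake in µL/g. Then compare the LPS-induced rise between diets.

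The support for this schedule is thin, and other laboratories have had mixed results. Try it first in a few control-diet mice, checking survival and separation from vehicle animals injected at the same hour. Raised cortical Nos2 and Tnfa would support ongoing inflammation. If uptake disappoints, examine lighting, timing and LPS handling before adding more. Avoid confirming with Evans blue or 3–70 kDa dextrans, which are not expected to cross. Your conclusion will concern small-molecule leak and may not extend to bacterial sepsis.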